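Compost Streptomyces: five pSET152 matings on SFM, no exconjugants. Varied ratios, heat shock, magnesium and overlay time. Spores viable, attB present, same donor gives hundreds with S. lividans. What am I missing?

I'd change the mating agar next, since all five attempts used SFM. An isolate can grow on SFM and give no exconjugants there, yet conjugate on another medium. Restriction is the other main suspect. S. lividans accepts foreign DNA readily, so it only proves that the donor transfers. I'd try these in order, combining the first two:

1. Mate on casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per litre, pH 7) beside ISP4 and SFM, all with 10 mM MgCl₂, since the best medium is hard to predict. Keep plates at least ten days. Magnesium can make exconjugants shiny and nonsporulating, so restreak odd colonies on selective agar without it.
2. Use nonmethylating ET12567/pUZ8002. If you already do, compare S17-1, which can yield over tenfold more if the isolate accepts methylated DNA, and scale up tenfold to catch rare escapes.
3. Mate young, fragmented mycelium, since viable spores may still germinate too slowly.
4. Cross-streak the isolate against your donor on SFM. If it kills E. coli, try ISP4 and more donor.
5. Measure the apramycin MIC, select just above it, and confirm that the isolate tolerates nalidixic acid. Do this alongside the first step.

If a replicating oriT vector works in parallel, integration is the problem, so switch to a φBT1 vector. Otherwise, try protoplasts with alkali-denatured DNA, which can evade restriction.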